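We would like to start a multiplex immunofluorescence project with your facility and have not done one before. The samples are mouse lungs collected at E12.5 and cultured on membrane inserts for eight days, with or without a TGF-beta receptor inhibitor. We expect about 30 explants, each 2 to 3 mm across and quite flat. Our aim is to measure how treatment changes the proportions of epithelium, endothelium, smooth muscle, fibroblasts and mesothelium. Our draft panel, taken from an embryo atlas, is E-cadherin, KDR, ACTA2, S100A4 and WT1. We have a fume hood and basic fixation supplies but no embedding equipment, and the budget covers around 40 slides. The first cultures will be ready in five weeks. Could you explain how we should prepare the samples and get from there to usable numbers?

We suggest fixing the explants yourselves, sending them for paraffin embedding, and piloting a revised panel first. Mesothelium may not be measurable, because WT1 and its usual alternative, ALDH1A2, can stop marking it faithfully after a week in culture, even in controls.

1. Keep E-cadherin and ACTA2. Replace KDR, also unreliable in these cultures, with endomucin, adding nuclear ERG for easier counting. Replace S100A4, which misses many fibroblasts and labels macrophages, with PDGFRA, accepting that it marks a subset. TGF-beta inhibition can lower ACTA2 itself, so check any loss with desmin.
2. Book embedding now, and test antibodies singly, then together, on uncultured E14.5 lung and spare day-eight controls. Tyramide detection allows primaries from the same species. Keep WT1 only if it reproducibly outlines those controls, since this may vary with medium. Otherwise, report mesothelium as not assessable, rather than lost. If it is essential, validate shorter cultures or a lineage label.
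3. Use at least three litters, splitting each between vehicle and inhibitor.
4. Fix on the membrane in 4% paraformaldehyde in the hood for two hours at room temperature. Wash in PBS and deliver in 70% ethanol.
5. Request flat embedding in HistoGel, with about six mapped explants per block and treatments mixed. Collect 4 micron sections at three depths, going gently because thin explants are easily trimmed away.
6. Allow 15 slides for the study, 15 for optimisation and controls, and 10 for repeats.
7. Scan with identical settings, segment DAPI nuclei in QuPath, and classify cells blind, retaining an unclassified category and excluding necrosis.

Report percentages and cell densities per explant, accounting for litter, since sections are not independent replicates.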